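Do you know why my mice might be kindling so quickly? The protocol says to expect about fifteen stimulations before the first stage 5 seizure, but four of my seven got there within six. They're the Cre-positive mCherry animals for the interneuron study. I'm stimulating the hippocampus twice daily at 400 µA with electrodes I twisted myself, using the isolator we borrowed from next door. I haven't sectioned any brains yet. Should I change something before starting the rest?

I'd suspect the Cre line first, particularly if it's homozygous Vgat-IRES-Cre, which can be seizure-prone by itself, probably because the insertion lowers Vgat expression. Check these before starting the rest:

1. Confirm zygosity and compare your background strain with the protocol's. Kindling a few wild-types alongside will test the line. Heterozygotes may help but could still be susceptible, so after surgical recovery, record a week of unstimulated video-EEG for spontaneous seizures.
2. Section two fast animals and a slow one, since tips near the amygdala or entorhinal cortex can kindle faster. Adjust your coordinates if needed.
3. Scope the isolator across a 10 kΩ resistor, where 400 µA should give 4 V, and check pulse width and train length. Then set currents from each mouse's afterdischarge threshold.

Start with the isolator, which takes ten minutes. If hardware and placement are fine, accept the faster baseline and use genotype-matched controls.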